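When does a label stop being a bystander?

Yeast geneticists look for genes whose extra copies rescue a defect. Sometimes a protein rescues only when it carries a foreign tail, such as a detection tag. Nobody knows the mechanism, but the normal protein gets credit for something it cannot do.

In nematode neurons, the fluorescent tag mNeonGreen forms spots by itself, probably by clumping. A protein that is really spread evenly could therefore seem to occupy compartments. In both cases, the attachment helps to determine the result.

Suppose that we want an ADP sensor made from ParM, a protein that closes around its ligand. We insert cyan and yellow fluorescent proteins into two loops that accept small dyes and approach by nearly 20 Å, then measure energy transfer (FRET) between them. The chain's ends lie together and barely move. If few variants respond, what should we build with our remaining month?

Here too, an engineered molecule is expected to behave like the original, although additions bring properties of their own. The inserts correspond to the tail and the tag, but the likely trouble is different: their bulk probably hampers folding or closure. We could wrongly abandon ParM.

Try the ends next. They can yield more working sensors, probably because FRET senses rotation as well as distance, though the comparison rests on one scaffold. Room for a dye doesn't guarantee room for a protein. Fuse donor and acceptor to intact ParM, crossing five versions of each, including circular permutants, whose chains begin at different points. Keep those whose two emission peaks change oppositely with ADP. Since ends aren't automatically harmless, as yeast shows, titrate the winners with both ADP and ATP.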